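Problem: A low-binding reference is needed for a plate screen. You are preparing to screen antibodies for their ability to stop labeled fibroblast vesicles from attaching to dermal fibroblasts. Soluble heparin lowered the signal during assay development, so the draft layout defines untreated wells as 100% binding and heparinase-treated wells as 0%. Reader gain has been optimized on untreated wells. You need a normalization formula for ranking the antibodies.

Remedy: Use vesicle-free wells as zero, and calculate percent binding as 100 × (sample − blank)/(untreated − blank). Heparinase wells could be your brightest, which would invert the drafted scale. Native heparan sulfate can obstruct vesicles despite inhibition by heparin, and removing it from fibroblasts or their vesicles can double attachment or more. Reports conflict, so run digested and mock wells before screening. Adjust gain on the digested wells and confirm linearity from a tenth to five times mock. If verified digestion raises binding, keep it as a separate barrier-removal condition.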